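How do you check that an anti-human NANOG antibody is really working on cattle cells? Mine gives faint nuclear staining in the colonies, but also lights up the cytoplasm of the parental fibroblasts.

The best check is to stain day 7 to 8 bovine blastocysts, where NANOG should mark a subset of inner cell mass nuclei and spare the trophectoderm. Your fibroblast signal is almost certainly background, while the nuclear signal may be real.

First run a secondary-only control. If it lights up, suspect the secondary or autofluorescence. If it's clean, titrate the primary from 1:100 to 1:1,000 overnight at 4°C, after 15 minutes in 4% PFA, permeabilisation with 0.3% Triton and blocking in 5% serum from the secondary's host.

Without embryos, look for loss of nuclear staining after differentiation or knockdown, backed by bovine-specific RT-qPCR, since your colonies may simply express little NANOG. Fibroblasts transfected with bovine NANOG also make a good positive control. If those stay negative, change antibodies.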